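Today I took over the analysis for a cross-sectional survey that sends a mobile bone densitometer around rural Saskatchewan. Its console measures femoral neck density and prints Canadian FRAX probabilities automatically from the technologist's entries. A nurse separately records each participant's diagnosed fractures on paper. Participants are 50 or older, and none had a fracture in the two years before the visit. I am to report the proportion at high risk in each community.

I need the nurse's forms before I can use the printouts. The console's FRAX calculation knows only whether a previous fracture occurred, so it misses the extra risk that persists after spinal or repeated fractures. Tallying its output would probably undercount high-risk residents.

From the forms, I will total each person's separate clinical low-trauma fractures, omitting skull, neck, hands, ankles and feet, and confirm that the technologist entered "yes" where appropriate.

My spreadsheet needs two rules. Major osteoporotic probability is multiplied by 1.3, once, if there is a clinical vertebral fracture or the total is at least two. Hip probability is multiplied by 1.7 only if the total is at least two. A single hip fracture triggers neither. Then I will count who reaches 20% or 3%, respectively. With three old fractures, a printed hip risk of 1.9% becomes 3.2% and qualifies.

These factors come from mostly female referral patients and lack outside validation, and we have no follow-up to test them. I will present each community's proportion both ways.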